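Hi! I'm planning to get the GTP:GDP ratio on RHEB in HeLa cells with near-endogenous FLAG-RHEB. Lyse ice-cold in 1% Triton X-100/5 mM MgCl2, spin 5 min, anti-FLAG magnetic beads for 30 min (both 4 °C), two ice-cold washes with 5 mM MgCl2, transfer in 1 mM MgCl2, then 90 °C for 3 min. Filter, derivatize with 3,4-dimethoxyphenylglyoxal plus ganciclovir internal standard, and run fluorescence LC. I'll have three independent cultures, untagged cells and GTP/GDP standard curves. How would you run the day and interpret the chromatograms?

My first thought is whether RHEB keeps its nucleotide through the Triton, beads and washes. Distorting the ratio would require substantial exchange or preferential loss, but magnesium-bound RHEB releases nucleotide slowly, especially in the cold. Neither Triton nor an antibody on the tag should open the pocket, and 1 mM magnesium remains ample, so I expect little loss within an hour.

Could GTP become GDP instead? RHEB's intrinsic hydrolysis is slow, and lysis dilutes and chills its GAP, TSC2. Three minutes at 90 °C near neutral pH should hydrolyse little, which heated GTP standard will quantify.

I would run it as planned, in small, identically timed batches, with EDTA-free inhibitors and no pause before heating. I'd take standards through the same magnesium, heating, filtration and derivatization, and keep reaction-to-injection times consistent. After identifying peaks against standards, I'd divide their areas by ganciclovir's, convert each using its own curve, and subtract the untagged background. Ganciclovir corrects for shared derivatization and injection variation, but not earlier losses. Provided both peaks are quantifiable and well above background, I'd report GTP:GDP and 100 × GTP/(GTP + GDP) for each culture as a good estimate of cellular RHEB loading.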